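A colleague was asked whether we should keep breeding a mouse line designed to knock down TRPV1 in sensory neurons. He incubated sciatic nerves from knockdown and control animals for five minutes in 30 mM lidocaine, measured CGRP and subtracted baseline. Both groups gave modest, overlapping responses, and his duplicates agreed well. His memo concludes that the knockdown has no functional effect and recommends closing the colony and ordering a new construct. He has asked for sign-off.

The 30 mM stimulus is what stands out, because at that strength even nerves lacking both TRPV1 and TRPA1 can match controls. Control release declines, while a mechanism needing neither channel takes effect, with roughly half of its output relying on internal calcium stores. The channels may still contribute, but overlap would be expected whether the knockdown worked or failed. Good duplicates cannot resolve that.

Keep the colony and repeat with fresh nerves at 10 mM, where full loss of TRPV1 cuts release by more than 90%. Use 2.89 mg/mL lidocaine hydrochloride monohydrate in carbogen-gassed synthetic interstitial fluid with 1.5 mM calcium, at pH 7.4. Working at 32°C, wash for 30 minutes, then collect two baselines, one stimulated fraction and one recovery fraction, each lasting five minutes. Subtract the second baseline from the stimulated value and apply a Mann–Whitney test.

A substantial reduction would support keeping the line, and an incomplete knockdown should give a smaller drop than a knockout. Only strong, similar responses at 10 mM would support the memo.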